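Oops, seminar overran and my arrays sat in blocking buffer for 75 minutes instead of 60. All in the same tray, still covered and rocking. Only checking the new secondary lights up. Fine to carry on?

Yes, carry on. An extra 15 minutes of blocking is harmless, and they all stayed wet and had the same treatment. Go straight to your next step with the usual dilutions and timings.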